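Read hastily, green spots in a fly brain's subesophageal zone mark the chosen neurons' outputs. But the reporter can stain there with unrelated genetic drivers, possibly because it is expressed without any driver. Flies carrying only the reporter should reveal that.

My other reading concerns an enzyme that seems to consume several sugar isomers. It may accept just one, which is probably replenished by traces of an interconverting enzyme supposedly filtered away. Both interpretations rely on an absence that nobody measured.

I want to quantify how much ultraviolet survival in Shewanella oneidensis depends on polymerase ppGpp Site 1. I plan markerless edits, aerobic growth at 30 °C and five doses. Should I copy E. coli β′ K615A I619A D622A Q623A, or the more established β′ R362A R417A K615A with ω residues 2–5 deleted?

My unmeasured absence would be binding. Any protection it still gave would, like the stray spots or vanishing sugars, be assigned to the wrong source, and Site 1 would look minor. Unlike the contaminating enzyme, a leftover pocket cannot be purified away, so the design must remove it.

In E. coli, the established allele reflects low-resolution structures and spares most guanine contacts, which probably explains its deceptively mild phenotype. The first option removes base recognition and approaches ppGpp-null sensitivity. I will take that one, keeping ω intact. Since transfer to Shewanella is a hypothesis, I will check residue conservation, include a ppGpp-null strain, and verify lost binding in elongation complexes before trusting a weak phenotype.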